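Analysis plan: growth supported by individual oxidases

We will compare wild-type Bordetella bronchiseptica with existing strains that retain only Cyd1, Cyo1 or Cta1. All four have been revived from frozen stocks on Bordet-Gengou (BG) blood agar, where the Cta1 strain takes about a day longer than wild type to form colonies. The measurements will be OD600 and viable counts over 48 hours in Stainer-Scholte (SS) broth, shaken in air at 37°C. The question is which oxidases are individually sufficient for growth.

A quick run inoculated straight from BG would wrongly classify Cta1 as insufficient. That strain fails in SS broth after BG, although it grows at roughly the wild-type rate after SS agar.

The primary analysis will therefore use only cultures passaged once on SS medium containing 1.5% agar and the broth's supplement. All four strains will take this route so that their histories match. Three single-colony starters per strain will be diluted to an OD600 of 0.1. Growth rate will be the slope of ln(OD600) against time during exponential growth. Survival beyond 30 hours will be judged from viable counts, since turbidity hides the decline.

Because the passage effect is unexplained and known only qualitatively in one background, we will also inoculate broth at equal density from each agar. Growth solely from SS agar will be attributed to culture history, provided that sequencing against the parent stock reveals no suppressor. An oxidase will be scored as insufficient in this broth only if its strain fails from both agars while wild type grows.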